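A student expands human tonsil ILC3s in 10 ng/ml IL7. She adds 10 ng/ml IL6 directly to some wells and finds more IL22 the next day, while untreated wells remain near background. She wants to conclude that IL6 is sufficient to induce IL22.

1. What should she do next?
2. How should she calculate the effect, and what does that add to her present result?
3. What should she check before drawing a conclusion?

1. She should wash out the IL7 and test IL6 both without it and with 10 ng/ml restored. Each arm needs 0, 1, 10 and 50 ng/ml IL6, plus 10 ng/ml IL23 as a positive control, all prepared in IL7-free medium. After 24 hours, she should measure IL22 and count viable cells.

2. At each dose, she needs A = IL6 alone − vehicle and B = both cytokines − IL7 alone. Her first experiment supplied only B. IL7 can be nearly silent by itself yet amplify IL6, so only A addresses sufficiency. A positive B − A across donors indicates synergy. That synergy is known from one mouse lymphoma line and needs testing in ILC3s.

3. She should recalculate per viable cell and verify that deprived cells still respond to IL23, because dying cells can imitate synergy. If they fail, she should shorten the assay or use the lowest protective IL7 dose and call the response conditional on IL7. Earlier priming may outlast washing, and an interaction could emerge after 24 hours.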